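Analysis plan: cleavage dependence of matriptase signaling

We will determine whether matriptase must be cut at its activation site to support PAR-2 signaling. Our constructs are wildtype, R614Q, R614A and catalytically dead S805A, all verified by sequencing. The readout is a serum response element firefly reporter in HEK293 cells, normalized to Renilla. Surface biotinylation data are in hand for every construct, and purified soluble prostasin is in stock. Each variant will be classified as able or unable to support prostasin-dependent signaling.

Variants will be classified only from wells coexpressing full-length, active, membrane-anchored prostasin. Soluble prostasin stimulates wildtype matriptase but can leave a functional zymogen-locked mutant at background. Neither a responding wildtype control nor equal surface expression would expose that false negative.

Each well of a 24-well plate will receive 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of firefly reporter and 20 ng of Renilla reporter. HAI-1 stays constant because it preferentially inhibits cleaved matriptase. We will change medium at 18 and 48 hours, serum-starve overnight and read.

Every variant, and a no-matriptase control, will be crossed with empty vector, wildtype prostasin and inactive S238A prostasin. Fold induction is firefly/Renilla divided by the no-matriptase ratio for the same prostasin condition.

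R614Q should roughly match wildtype, while S805A, S238A and either protease alone should remain near background. If R614Q fails, we will troubleshoot before scoring R614A, whose behavior cannot be assumed from one other mutant. A positive result will not identify which protease cuts PAR-2.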